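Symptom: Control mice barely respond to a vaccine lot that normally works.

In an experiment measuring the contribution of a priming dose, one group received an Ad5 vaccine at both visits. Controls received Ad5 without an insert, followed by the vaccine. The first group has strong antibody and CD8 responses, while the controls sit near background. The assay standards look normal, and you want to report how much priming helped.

The likely cause is the controls' first injection. Ad5 exposure commonly dampens or erases responses to a later Ad5-encoded antigen, which flatters the prime.

Rerun with an added group given buffer and then vaccine on the same schedule. Report priming as the twice-vaccinated mean log response minus this group's. Subtract the same baseline from the insert-free controls to obtain the vector effect, treating antibodies, T cells and protection separately. Suppression is not found in every lab, and antibodies to fiber-displayed epitopes or Friend virus antigens can climb, so test both directions in your system.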